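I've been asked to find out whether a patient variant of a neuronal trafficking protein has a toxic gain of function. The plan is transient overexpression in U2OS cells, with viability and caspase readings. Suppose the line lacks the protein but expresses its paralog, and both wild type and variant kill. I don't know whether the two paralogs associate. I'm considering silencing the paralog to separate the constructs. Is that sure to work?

No, it isn't. It works for JIP3 in HeLa cells, where JIP4 knockdown reduces or removes wild-type toxicity and leaves R578C toxic. Those two paralogs associate, and even there the explanation is unsettled. With my pair, knockdown could do nothing, rescue both constructs or kill cells that now lack both proteins.

Still, I can't stop at the plain comparison. If wild type kills through a dependence on the paralog, it could hide a harmful variant, and I would dismiss that variant wrongly. The test is worth an extra transfection and twice the conditions.

I'll confirm the paralog by blot, then set up vector, wild type and variant under both control and paralog siRNA. The HeLa conditions give me a starting point. I'll seed at 70% confluence and transfect 7.5 nM siRNA with RNAiMAX the next day. After 24 hours, I'll transfect 1 µg/mL plasmid with Lipofectamine 2000, leave it overnight and give the cells 24 hours to recover.

I'll divide each viability and caspase-3/7 reading by that of vector given the same siRNA, so that I don't credit a construct with the siRNA's own effects. I'll also compare the two vector groups to see whether knockdown alone harms the cells. My blots must show both knockdown and matched construct expression across conditions, because a drop in wild-type protein could pass for rescue.

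Alongside this, I'll try two lower plasmid doses and use one if it separates the constructs at matched expression, although it isn't established that this works as well as knockdown.

If knockdown relieves only wild type, I'll confirm with a second siRNA, keep it in the assay and report support for a toxic gain of function. If the constructs respond alike or the vector cells sicken, I'll move to inducible or endogenous expression before classifying anything.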